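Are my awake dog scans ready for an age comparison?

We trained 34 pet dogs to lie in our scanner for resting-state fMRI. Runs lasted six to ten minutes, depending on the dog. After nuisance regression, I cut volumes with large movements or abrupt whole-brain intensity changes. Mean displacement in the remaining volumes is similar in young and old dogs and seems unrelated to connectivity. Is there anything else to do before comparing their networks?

Yes, check whether connectivity tracks how much you cut. A dog that lies still between bouts of licking can have a low mean displacement while losing half its run. Its connectivity may be noisier or biased, and your motion average would not reveal that.

Give each dog three values: mean displacement in kept volumes, number of volumes cut, and fraction kept. Correlate each with every connection across dogs. Shuffle the values among dogs repeatedly to obtain chance correlations, then calculate the area common to the real and shuffled densities. Look for more than 95% on each measure.

If one misses, reconsider your nuisance regression and inspect individual dogs. Since run lengths vary, base data-loss exclusions on the fraction, as counts penalise longer runs. A fraction more than three interquartile ranges below the first quartile is extreme. Rerun all three checks after any change, before comparing ages, and report both sets of overlaps.

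The 95% line is a convention with limited support from human scans, so examine the plotted densities for your dogs too.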